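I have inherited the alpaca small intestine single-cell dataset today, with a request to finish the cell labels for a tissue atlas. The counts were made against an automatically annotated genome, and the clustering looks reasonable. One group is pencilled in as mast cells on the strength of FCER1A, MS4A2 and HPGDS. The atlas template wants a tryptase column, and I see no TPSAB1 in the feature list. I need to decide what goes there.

My habit would be to try synonyms, scan unnamed loci and then write "not detected", but that assumes the gene has either the right name or none. It could carry an unrelated, perfectly valid symbol, as horse tryptase appears to do under RET in EquCab3.0. Searching product descriptions would only help if those were right.

I have no evidence that alpaca shares that error, so I cannot just borrow the horse answer. I can let the cluster suggest candidates, though. If tryptase was counted, it ought to be among the most enriched genes.

I will firm up the cluster with LTC4S and GATA2, sort its markers by fold change, and flag anything odd for a mast cell. For each oddity, I will translate the coding sequence from our reference and align it with human tryptases. I want roughly 275 residues, strong homology and the catalytic histidine, aspartate and serine. Its expression should also track FCER1A and MS4A2.

A match goes into the atlas as tryptase, with its original symbol alongside. Otherwise I will mark the column unresolved.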